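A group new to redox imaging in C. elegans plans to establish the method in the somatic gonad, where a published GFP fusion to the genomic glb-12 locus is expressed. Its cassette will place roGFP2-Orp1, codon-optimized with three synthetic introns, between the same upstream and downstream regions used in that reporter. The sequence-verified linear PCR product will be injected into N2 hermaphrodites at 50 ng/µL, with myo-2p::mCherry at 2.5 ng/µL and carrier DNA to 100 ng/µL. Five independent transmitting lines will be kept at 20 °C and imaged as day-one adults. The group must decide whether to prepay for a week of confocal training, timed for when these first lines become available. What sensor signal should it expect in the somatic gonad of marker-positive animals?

The published fusion shows that these flanking regions can support somatic gonad expression, but it does so with the genomic glb-12 gene between them. Your cassette removes that gene's exons and introns, so the first question is whether it will be transcribed in the same cells.

In C. elegans, introns often carry tissue-specific enhancers or alternative promoters. Synthetic introns improve expression generally, but cannot replace that information. Nothing you describe shows that the flanks alone suffice. This is an inferred risk, and five lines would not protect against it, because all would lack the same sequence. Pharyngeal mCherry would confirm only that the array is present.

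The other ways to lose the signal are less troubling. Repetitive arrays are strongly silenced in the germline, but your target is somatic. Mosaic loss will leave some gonads dark, but should not defeat five lines. Linear PCR products form arrays readily, the dose is reasonable, and sequencing excludes a construction error.

Once translated, roGFP2-Orp1 should fold and function at 20 °C. However, it will lack GLB-12's membrane targeting and spread through the cytosol, which could make thin sheath cells harder to see. Autofluorescence under 405 nm excitation could also spoil ratios from a weakly expressed sensor. These problems would compound low transcription, though they are unlikely to hide strong expression.

I would therefore plan for marker-positive animals that may show little or no usable gonadal signal. I lean toward that outcome, but with low confidence, since the information given does not locate the gonadal control elements. Do not prepay for training timed to these first lines. Book it once you have seen gonadal fluorescence above that of marker-negative siblings on a widefield microscope. In parallel, build a version that retains the whole genomic locus and expresses the sensor after an SL2 trans-splicing linker, recognizing that extra copies of this redox-active globin could shift the baseline.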